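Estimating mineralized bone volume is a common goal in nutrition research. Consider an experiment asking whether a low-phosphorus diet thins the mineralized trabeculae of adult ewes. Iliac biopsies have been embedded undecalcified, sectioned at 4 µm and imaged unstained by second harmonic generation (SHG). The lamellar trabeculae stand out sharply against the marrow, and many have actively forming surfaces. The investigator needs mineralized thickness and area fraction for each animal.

Take the mineral boundary from a backscattered electron or calcium map of the same section that supplied the SHG image. Superimpose the two by matching osteocyte lacunae. Consecutive sections differ too much, and matching outer edges can force osteoid onto mineral.

Simple SHG thresholding fails because the brightest matrix is likely to be unmineralized. Deep osteoid contains few fibrils, yet its apparently ordered molecules give a stronger signal than adjacent mature bone, possibly because mineral attenuates SHG. Any threshold low enough to retain bone also retains this band. Each affected surface then moves outward by roughly 8 µm, so a 100 µm trabecula forming on one side appears nearly a tenth too thick. If diet changes the extent of osteoid, this error can conceal thinning.

Classify bordering matrix with SHG but little or no mineral provisionally as deep osteoid. Measure thickness on the mineral mask, and divide mineralized area by total tissue area, including marrow. Avoid subtracting a fixed width, since the band varies and is sometimes absent. Support for the brightness pattern remains limited, so inspect overlays from every animal.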